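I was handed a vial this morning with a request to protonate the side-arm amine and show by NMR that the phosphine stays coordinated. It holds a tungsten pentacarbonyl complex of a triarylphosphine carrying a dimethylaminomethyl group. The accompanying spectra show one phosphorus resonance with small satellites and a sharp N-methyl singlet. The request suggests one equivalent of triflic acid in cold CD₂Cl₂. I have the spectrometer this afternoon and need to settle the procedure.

My first question is whether the acid could take the metal off. That happens with phosphine–silver chloride complexes, where the bond is labile and insoluble AgCl provides the driving force. Triflic acid can then leave only a phosphonium salt, and I would choose cold HCl, because the extra chloride seems to keep silver attached.

This vial contains a tungsten(0) carbonyl. It exchanges ligands very slowly under these conditions, and it has neither silver nor halide to precipitate. The amine is also easily its most basic site. I have no reason to supply chloride, so I will follow the request.

1. I will dissolve about 10 mg in CD₂Cl₂ under nitrogen, keeping it out of strong light, and calculate the amount in micromoles.
2. I will record proton and proton-decoupled phosphorus references at the low temperature I intend to use, noting the satellite spacing.
3. I will chill the tube and add one equivalent of triflic acid, about 0.088 µL per µmol, with thorough mixing. Careful measurement will avoid leaving excess acid.
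4. I will repeat both spectra at the reference temperature. I expect a new N–H resonance and downfield movement of the methyl and methylene protons next to nitrogen.
5. I will run a ¹H–¹⁵N HSQC to establish that the new proton is on nitrogen, cooling further if exchange weakens the correlation.
6. I will check that the phosphorus signal keeps its ¹⁸³W satellites with a similar spacing. Only about one tungsten atom in seven is that isotope, so a strong central singlet is just what the intact complex should give.

The N–H correlation and retained satellites together will answer the request. If I see both, I will report the ammonium triflate of the intact complex and list the shifts, coupling, solvent and temperature.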